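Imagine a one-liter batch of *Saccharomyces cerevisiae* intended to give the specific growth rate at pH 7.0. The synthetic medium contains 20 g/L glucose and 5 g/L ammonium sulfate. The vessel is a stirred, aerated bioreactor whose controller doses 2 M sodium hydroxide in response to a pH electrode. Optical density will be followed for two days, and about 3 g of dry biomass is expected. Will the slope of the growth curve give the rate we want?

The slope describes growth at pH 7.0 only if the culture stays there, so we begin with an acid balance.

1. Cells take up nitrogen as NH₄⁺ and build it into largely uncharged material, leaving roughly one proton in the medium per nitrogen assimilated. If ΔX is the biomass formed in grams and f is its nitrogen fraction by mass, the acid released is A ≈ fΔX/14 moles.

2. Assume that f is 0.08 and that all the nitrogen comes from ammonium. For 3 g of biomass, A is about 17 mmol. This estimate leaves out organic acids and dissolved carbon dioxide, which add to the load.

3. Let B be the base added, V the volume and β the buffer capacity. For small changes, ΔpH ≈ −(A − B)/(βV).

4. In a shake flask, B is zero and ordinary medium has a small β, so the pH falls to about 3.5 within two days. Raising β has a cost, since even 35 mM citrate-phosphate causes a long lag at pH 7. Unbuffered urea-only medium also lags. Flask cultures therefore call for 2.5 g/L each of ammonium sulfate and urea with one-tenth-strength citrate-phosphate, which allows normal growth and a fall of no more than about half a unit.

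5. In this vessel, the controller adds hydroxide whenever the pH dips, so B tracks A. The numerator stays near zero, however small β may be. This conclusion does not depend on the nitrogen fraction assumed in step 2, because the controller responds to the acid actually formed.

6. Neutralizing 17 mmol takes about 8.5 mL of 2 M base, which dilutes the culture by less than 1%. The reservoir should hold a generous excess to cover the other acids.

7. With pH constant, exponential growth follows ln OD = ln OD₀ + μt, and the slope μ is the required rate.

Keep the ordinary ammonium medium, calibrate the electrode, set the controller to 7.0 and fit the exponential part of the curve as usual.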